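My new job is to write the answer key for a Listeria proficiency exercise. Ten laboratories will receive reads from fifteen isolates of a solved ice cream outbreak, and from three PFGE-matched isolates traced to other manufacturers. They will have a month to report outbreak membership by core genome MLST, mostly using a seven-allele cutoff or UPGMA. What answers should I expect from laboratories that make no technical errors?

The truth in this exercise is defined by where isolates came from, while the participants will measure how different they are. Those needn't agree. A widespread lineage leaves close relatives in unconnected places, and an outbreak develops variety of its own. A total count of differences gives the few changes that mark common descent no more weight than those peculiar to one isolate.

Any of my three decoys might therefore be nearer to a typical ice cream isolate than the outbreak's extremes are to each other. If so, I should expect flawless laboratories to report too many members. They might agree with one another, too, so a key built on consensus could penalize the one that gets it right. I can't predict whether these particular decoys will do this until I examine them.

The key has to rest on clades, since small distances and UPGMA clusters can both take in an unrelated isolate. I'll add an outgroup of the same sequence type but another PFGE pattern, and root a neighbor-joining tree on it, using summary calls that merge assembly-based and assembly-free results. Assembly-free calls alone can misplace an outsider even on that tree, possibly because more loci go uncalled. I'll confirm each assignment by whole-genome MLST and SNPs, and record in the key which variants separate each decoy from all fifteen members.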